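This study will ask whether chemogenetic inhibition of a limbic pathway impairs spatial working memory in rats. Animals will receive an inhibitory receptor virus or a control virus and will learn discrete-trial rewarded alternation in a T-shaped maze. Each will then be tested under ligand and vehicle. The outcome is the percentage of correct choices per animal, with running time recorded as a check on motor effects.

Correct choices can arise from room landmarks, direction, or features of the arms themselves. Partial inhibition may leave enough of these usable to conceal impairment, even on a wiped maze.

We will therefore collect both stationary and rotated scores, the latter after at least four drug-free practice sessions. Between sample and choice, a cross maze will turn unpredictably by 90° or 180° in either direction. The start will remain south, north will be blocked, and the room location opposite the sample will count as correct. Delay and handling will be matched, and drug and task order counterbalanced.

We will first check for similar baseline accuracy and running times, and for control performance well above chance with rotation. We will then test the virus-by-drug interaction in each condition. A rotation-specific claim will require the virus-by-drug-by-task interaction. Bayes factors will assess null effects, and intact stationary performance alone will not establish that the pathway is dispensable.

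Evidence for rotation's added sensitivity is limited. It may increase difficulty, and it does not isolate landmark use.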